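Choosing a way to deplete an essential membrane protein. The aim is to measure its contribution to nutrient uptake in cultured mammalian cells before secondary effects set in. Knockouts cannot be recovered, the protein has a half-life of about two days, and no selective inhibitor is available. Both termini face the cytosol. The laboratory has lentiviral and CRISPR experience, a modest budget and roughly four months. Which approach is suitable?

Knock a degron into the endogenous gene. I would use dTAG, which needs only the FKBP12(F36V) tag and one compound, and can often remove a protein within hours. With a two-day half-life, RNAi or CRISPRi could take most of a week, giving the cells time to adapt.

1. Spend the first month testing both termini. Express each HA-tagged fusion at a modest level by lentivirus, and check localisation and degradation. Avoid disrupting targeting signals such as a C-terminal PDZ-binding motif, and make the cDNA guide-resistant so it can serve as a backup.

2. Use the next six to eight weeks to knock in the better design, ideally in a near-diploid line. Two donors with different selection markers help recover fully tagged clones. Keep two or three with no untagged allele and normal growth and uptake.

3. Take two weeks to establish depletion. Try 50 to 500 nM dTAG-13 or dTAGV-1 over 1 to 24 hours. They recruit different ligases, so one may work where the other fails. Confirm loss from the surface by biotinylation or flow cytometry, and avoid boiling blot samples, since membrane proteins often aggregate.

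4. Measure uptake at the earliest time giving about 90% loss, using a labelled nutrient within its linear range, often one to five minutes. Include vehicle, compound-treated parental cells and rescue with untagged protein. An unrelated substrate will show whether the cells are simply becoming sick.

If knock-in clones are hard to recover, express the guide-resistant fusion by lentivirus and then knock out the endogenous gene. This is also the better first choice in a highly aneuploid line, although expression will be less physiological.

AID2, using OsTIR1(F74G) and 1 µM 5-Ph-IAA, is often faster and is preferable if your cells already carry the ligase. If neither terminus tolerates a tag, use inducible CRISPRi with daily protein and uptake measurements, accepting that secondary effects will be harder to exclude.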